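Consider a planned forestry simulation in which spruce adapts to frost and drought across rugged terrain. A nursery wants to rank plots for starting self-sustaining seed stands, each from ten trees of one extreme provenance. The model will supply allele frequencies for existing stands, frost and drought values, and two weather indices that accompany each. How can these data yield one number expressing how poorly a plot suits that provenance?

Local selection links allele frequencies to environment, while shared ancestry adds background structure. A linear approximation is Y = XBᵀ + UVᵀ + E, where Y holds frequencies at L SNPs, X holds scaled environments, B holds effects, UVᵀ represents latent structure and E is noise.

Moving through an environmental difference d, on the same scale, implies a frequency shift Bd. Its mean square across SNPs is the geometric genomic offset:

(Bd)ᵀ(Bd)/L = dᵀBᵀBd/L.

Everything therefore depends on estimating B. The equation invites a joint fit, but in complex simulated landscapes, fitting drivers with correlated proxies impairs establishment prediction, sometimes to below that of Euclidean distance. Noisy division of effects is one possible explanation.

Instead, fit Y = xₖbₖᵀ + UₖVₖᵀ + Eₖ for each variable k, choosing the factor count from genetic principal components, and set B = [b₁ … b₆].

The support for this substitution comes from simulations with balanced proxies correlated at up to about 0.8, and the algebra doesn't guarantee it for real forests or omitted drivers. Expect it to help in a comparable spruce model. Estimate the columns separately and select the plots with the least offset.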